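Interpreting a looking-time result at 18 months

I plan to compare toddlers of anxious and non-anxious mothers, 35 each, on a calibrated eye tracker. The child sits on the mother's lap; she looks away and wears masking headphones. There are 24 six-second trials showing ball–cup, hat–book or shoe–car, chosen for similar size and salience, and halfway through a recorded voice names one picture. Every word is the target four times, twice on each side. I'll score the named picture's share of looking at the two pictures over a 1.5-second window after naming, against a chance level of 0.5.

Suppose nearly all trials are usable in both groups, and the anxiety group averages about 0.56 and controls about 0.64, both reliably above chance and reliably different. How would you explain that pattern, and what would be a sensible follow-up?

I'll start with what could move this score apart from understanding the word. A child might simply love balls, but each picture is target and distractor equally often and on both sides, so that preference cancels around 0.5. Strong preferences could still flatten the response to naming. To explain this gap, though, they would have to remove over half the controls' margin above chance, specifically in the anxiety group. That seems unlikely with matched pictures, and the three seconds before naming would show it.

Next I wonder about the mother, since an anxious parent might hold her child differently. She can't see the pictures or hear the word, so she can't cue the answer. Restlessness severe enough to create the gap should also cost trials, and nearly all are usable in both groups.

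What I can't settle is what lies inside the average. A proportion over 1.5 seconds combines knowing the word, shifting promptly and staying on the picture. If looking rises from 0.5 to about 0.75, a delay of roughly half a second would be needed to lose 0.08 by itself. That is large at this age, so I suspect some contribution from less consistent or less sustained looking too.

I would read the result as showing that both groups recognise these words, with toddlers of anxious mothers doing so less efficiently on average. Differences in language experience or attention are plausible explanations, but the comparison doesn't show that maternal anxiety causes them. I would first plot the time course and measure shift latencies on trials that begin on the distractor. A later rise to the same plateau suggests slower processing, while a lower plateau suggests weaker knowledge or engagement. Then I would retest at about 24 months, adding a vocabulary checklist, a nonverbal orienting task, home language recordings, and measures of maternal depression and education.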